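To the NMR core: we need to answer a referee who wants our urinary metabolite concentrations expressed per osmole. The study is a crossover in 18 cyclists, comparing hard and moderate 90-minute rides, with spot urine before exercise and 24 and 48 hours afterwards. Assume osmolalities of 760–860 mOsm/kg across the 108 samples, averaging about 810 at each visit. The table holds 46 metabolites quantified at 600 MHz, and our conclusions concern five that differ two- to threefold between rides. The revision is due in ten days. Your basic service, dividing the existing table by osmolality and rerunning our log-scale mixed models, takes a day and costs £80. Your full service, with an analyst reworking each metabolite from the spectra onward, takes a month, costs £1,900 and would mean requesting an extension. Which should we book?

The choice turns on whether expressing the results per osmole requires anything from the spectra, and whether it could alter the conclusions enough to justify starting again.

Urine dilution can certainly create apparent differences after exercise, but these osmolalities span only 760 to 860 mOsm/kg. Even if every sample after one ride sat at one extreme and every sample after the other sat at the opposite extreme, a ratio between rides would change by a factor of only 1.13. A twofold difference would remain at least about 1.77-fold. With means near 810 at every visit, the actual shift should be much smaller.

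The statistics offer little more cause for concern. On the log scale, division simply subtracts log osmolality from each value, an adjustment of no more than about 0.06 natural log units either side of the mean, compared with 0.69 for a twofold effect. A borderline P value among the 46 metabolites could cross a threshold, but the rerun will show that, and returning to the spectra would not prevent it.

Reworking would be worthwhile if peak assignment, overlap or integration were in doubt. The referee has not questioned these, and nothing described points to a fault. Salt differences can affect NMR signals, but the narrow osmolality range gives no reason to suspect a difference between rides. Osmolality is a single separate measurement for each sample, so dividing by it gives the same answer whether it is applied during quantification or to the finished table. The extra £1,820 and the extension would buy a repeat of work that is not in dispute.

Book the £80 basic service and submit the normalized table and rerun models within the ten days. It answers the request in full, and it is very likely that all five differences will stand at close to their present size.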